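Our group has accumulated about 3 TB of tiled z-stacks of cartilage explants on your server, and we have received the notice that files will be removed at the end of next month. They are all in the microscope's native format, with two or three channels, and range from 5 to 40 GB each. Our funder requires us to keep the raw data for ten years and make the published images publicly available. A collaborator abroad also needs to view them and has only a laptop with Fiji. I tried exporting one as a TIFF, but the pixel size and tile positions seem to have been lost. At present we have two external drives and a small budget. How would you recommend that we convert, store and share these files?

Keep the native files as your archive, since they preserve the pixel sizes and tile positions that plain TIFF export can lose, and convert copies only for sharing.

- Start copying now, putting a complete set on each drive (at least 4 TB each). Verify them with SHA-256 checksums, store them in separate buildings, and include a spreadsheet of samples, channels and acquisition settings.
- For the ten years, ask your library or IT service about managed archive storage, which is often subsidised. External drives alone aren't dependable for that long. Otherwise, deep cloud archiving costs roughly US$40 to $80 a year for 3 TB, plus retrieval and download fees.
- Deposit the published images and their raw files in the BioImage Archive, which is free and provides a citable accession. Ask whether it would take the whole collection. Zenodo suits smaller sets, up to 50 GB per record.
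- For your collaborator, stitch the tiles in the microscope software or BigStitcher, then make pyramidal OME-Zarr copies with bioformats2raw. Fiji's MoBIE or N5 viewer loads only the region being viewed, so a laptop can cope. Send them through Globus or your institution's transfer service. For a quick look, Bio-Formats opens native files with "Use virtual stack" ticked.

Try one file all the way through first, checking pixel size, z spacing and channels on your collaborator's laptop.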